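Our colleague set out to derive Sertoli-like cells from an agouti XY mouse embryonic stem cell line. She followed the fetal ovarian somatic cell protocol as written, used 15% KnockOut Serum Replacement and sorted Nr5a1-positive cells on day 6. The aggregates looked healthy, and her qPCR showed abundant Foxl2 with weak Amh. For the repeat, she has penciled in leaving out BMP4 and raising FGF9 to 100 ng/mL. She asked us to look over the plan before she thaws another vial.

Her result is what this protocol normally gives, even with XY cells, and her revision misses the change that matters. She needs to inhibit WNT from day 4. High FGF9 is no substitute for that. Omitting BMP4 sounds sensible because BMP promotes ovarian fate in embryos, but here it is a component of gonadal induction, and Sertoli-like cells made with it are functional. Its removal would be an untested experiment.

We recommend that she begin again with a 42-hour epiblast-like cell induction and continue in supplemented Glasgow's medium. Her serum replacement level is workable, though 10% is said to perform better. The day 0 aggregates should receive 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. CHIR99021 may have a lingering feminizing effect, but that is unproven, and she needs it to turn on Nr5a1. Two days later, the medium should contain 3 μM retinoic acid, 30 ng/mL Sonic hedgehog and 1 μM PD0325901, with the same BMP4 and EGF.

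**Her day 4 medium should contain the WNT inhibitor IWR1 at 20 μM, together with 20 ng/mL BMP4 and 2 ng/mL FGF9.** She should not borrow the 2 μM dose common in other protocols, as nobody has established how low it can go.

She should also postpone sorting until roughly day 8, when differentiation is further along, and take the Nr5a1-high, Sox9-high, PDGFRα-negative cells. Sister aggregates without IWR1 should leave that gate nearly empty. Among Nr5a1-positive cells, she should expect treatment to increase Amh, Dhh and Hsd17b3 and reduce Foxl2, Fst and Rspo1. AMH and PAX8 staining will distinguish Sertoli-like cells from supporting-like cells that share Sox9.

Evidence of function is still limited, so she should test her own line. That means injecting neonatal seminiferous tubules, selectively eliminating host Sertoli cells and culturing for five to seven weeks. Spermatids inside donor-lined tubules would indicate success, and she should not expect mature sperm.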